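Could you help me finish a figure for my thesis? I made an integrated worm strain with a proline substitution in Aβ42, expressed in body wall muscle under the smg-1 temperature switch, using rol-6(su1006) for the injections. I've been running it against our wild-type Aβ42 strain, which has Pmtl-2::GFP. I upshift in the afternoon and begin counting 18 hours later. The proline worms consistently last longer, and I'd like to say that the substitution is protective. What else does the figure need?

Calling this protection now could mean attributing your marker's effect to the proline. You might think rolling handicaps the variant and makes your result conservative. In fact, Rollers paralyze later than GFP-marked strains with the same Aβ construct, so I would expect your ordering even if the substitution did nothing.

First, and most important, get a Roller strain expressing wild-type Aβ42 in your smg-1 background. That becomes the figure's control. It must express Aβ, because worms with only the marker cannot show a change in when Aβ paralyzes them.

Second, redo the timing pilot for each marker, taking synchronized L3 larvae from 16°C to 25°C and counting every two hours. Starting at 18 hours may suit the Rollers, but begin near 12 for the green strain or you may miss its onset.

Third, run all three strains together at least three times. Use three populations of each, adding up to more than 100 animals per strain.

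Fourth, draw the fraction still unparalyzed over time and find T50, where it reaches half. Your result for each run is T50(proline Roller) minus T50(wild-type Roller). If that hovers around zero, the protection claim is unsupported.

Fifth, calculate T50(wild-type Roller) minus T50(wild-type GFP). I expect it to be positive, but it is worth seeing for yourself, since the pattern comes from a handful of strains in one laboratory and remains unexplained. Don't use it to correct your old curves.

Sixth, add an immunoblot from about 24 hours after upshift. Total the monomer and oligomers down each lane and normalize to loading, in case your strain simply makes less peptide.

Finally, if time allows, make an independent GFP-marked proline strain and test it against your existing green control. A delay in both matched pairs, with similar Aβ levels, would make a convincing figure.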